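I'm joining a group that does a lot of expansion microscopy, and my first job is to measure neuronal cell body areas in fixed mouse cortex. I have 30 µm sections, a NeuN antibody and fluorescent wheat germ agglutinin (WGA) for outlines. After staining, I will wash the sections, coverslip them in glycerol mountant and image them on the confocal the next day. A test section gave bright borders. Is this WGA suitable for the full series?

Yes, carry on with your fluorescent WGA. Retention becomes a concern when tissue is anchored through amines, digested and expanded, because this lectin has few lysines and can wash out of the gel. That setting calls for biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye, although labs report varying results and it needs a local check.

Your sections go straight under a coverslip, so nothing depends on gel anchoring. Choose nonsaturating settings on the test section, confirm that borders are clear at the depth you will measure, and keep those settings throughout.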